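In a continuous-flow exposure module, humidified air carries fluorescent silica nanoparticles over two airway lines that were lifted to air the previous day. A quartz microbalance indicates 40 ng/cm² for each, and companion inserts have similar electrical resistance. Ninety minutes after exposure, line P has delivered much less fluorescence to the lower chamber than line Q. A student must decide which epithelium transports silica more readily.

1. Most people would first divide basal signal by deposited dose and choose Q. What does that overlook?

Each line maintains its own surface liquid, and after a day the depths can differ severalfold. Particles in deeper liquid are more dilute and farther from the cells, so equally capable cells can look slower. Resistance and microbalance readings do not capture this.

2. What should be measured before the next exposure?

Collect undiluted surface liquid from about ten unused inserts per line. Calculate depth in µm as 10 × µL collected / cm², adding any liquid the aerosol deposits. Films under about 10 µm need confocal imaging. Concentration in µg/mL is 10 × dose in ng/cm² / total depth. Supposing P had 50 µm and Q had 20 µm, they would start at 8 and 20 µg/mL.

3. How could the student distinguish liquid from cellular effects?

Measure two combined apical washes, cells, and basal medium separately, both early and the next day. A deeper culture that retains silica apically and then catches up suggests a liquid effect. Because that explanation remains unproven, vary depth deliberately, confirm resistance, and see whether the delay follows.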